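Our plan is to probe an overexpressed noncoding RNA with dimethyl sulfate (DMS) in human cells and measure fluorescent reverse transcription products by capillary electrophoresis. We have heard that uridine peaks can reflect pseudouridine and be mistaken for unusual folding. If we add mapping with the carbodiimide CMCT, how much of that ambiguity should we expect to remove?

A hasty estimate would say all of it, by equating DMS-reactive uridines with pseudouridines. Consider how each peak arises.

Subtracting untreated signal leaves stops caused by DMS. Assume that pseudouridine reacts more readily than U, which is likely but unproven. Modified sites will then be enriched among U peaks, although local environment may also contribute.

CMCT supplies independent evidence, because its adducts survive alkali on pseudouridine and leave ordinary G and U. Require a stop in CMCT-treated cellular RNA that is absent from both no-CMCT RNA and a CMCT-treated unmodified transcript. If K of your N reproducible U peaks pass, the fraction assigned as probable pseudouridines is K/N.

For telomerase RNA overexpressed in HEK293 cells, expect roughly three quarters. Results differ between labs, so measure your own fraction. The remainder stay unexplained, and passing does not prove why DMS reacted. Nor is K a full count, since DMS misses about a fifth of CMCT-positive sites in that system.

Budget for a partial answer, and retain the peaks as possible pseudouridines until you have mapped them.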